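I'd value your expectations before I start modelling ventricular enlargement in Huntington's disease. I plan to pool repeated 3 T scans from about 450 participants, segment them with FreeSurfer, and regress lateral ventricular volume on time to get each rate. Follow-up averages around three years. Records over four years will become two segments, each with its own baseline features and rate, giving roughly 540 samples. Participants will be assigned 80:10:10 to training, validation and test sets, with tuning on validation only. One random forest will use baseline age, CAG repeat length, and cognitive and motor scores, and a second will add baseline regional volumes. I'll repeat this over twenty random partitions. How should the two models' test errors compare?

I'd expect the model with regional volumes to have the lower test error, on average and in most of your twenty partitions, with a moderate gain and plenty of variation left unexplained.

Age and CAG length already say a good deal about how far the disease should have progressed, and the motor and cognitive scores add something about where each person actually is. Those are fairly indirect guides to anatomy, though. Small caudate and putamen volumes show how much degeneration has really occurred, and ventricles that are already large tend to gain more millilitres per year. Since your outcome is an absolute rate, baseline ventricular volume should be especially useful.

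I did pause over splitting the long records, because two segments from one person will resemble each other, and a forest could recognise someone from their volumes. That would flatter the imaging model if one segment were in training and the other in testing. But you're assigning participants, so their segments travel together and that leak is closed. Those people simply count somewhat more heavily, in both models.

Each test set will hold only about 45 people, or roughly 54 samples, so errors will bounce around and the order may occasionally reverse. Noise in the fitted slopes will also set a floor for both models. Compare them within each partition, and I'd expect the average paired difference to favour adding the volumes.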